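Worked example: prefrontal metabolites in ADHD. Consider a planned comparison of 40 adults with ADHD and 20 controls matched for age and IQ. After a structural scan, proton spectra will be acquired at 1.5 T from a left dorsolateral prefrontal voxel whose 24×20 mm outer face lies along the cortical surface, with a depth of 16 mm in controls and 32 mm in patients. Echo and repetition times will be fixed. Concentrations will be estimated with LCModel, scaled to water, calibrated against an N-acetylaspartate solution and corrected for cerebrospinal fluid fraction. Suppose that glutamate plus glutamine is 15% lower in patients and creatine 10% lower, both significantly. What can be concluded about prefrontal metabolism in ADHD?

Let's draw both voxels against the cortex. They share an outer face, but the patient voxel extends twice as deep. Cortex is a folded ribbon only a few millimetres thick, so the extra 16 mm is mostly white matter, which contains less creatine and considerably less glutamate plus glutamine than grey matter.

Could that produce differences this large? As a rough estimate, suppose grey matter makes up 60% of the tissue in controls and 35% in patients. If white matter has half as much glutamate plus glutamine, we get a drop of about 16%. If it has two thirds as much creatine, we get about 10%. That is essentially the whole result.

Our corrections don't rescue this. Removing cerebrospinal fluid leaves the grey-to-white ratio unchanged, and the calibration solution applies equally to both groups. White matter's lower water content offsets only a few percentage points.

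We therefore cannot conclude that prefrontal metabolism differs in ADHD, because the likeliest explanation is the extra white matter sampled in patients. We should use identical voxel dimensions and placement, segment the structural scans and adjust for the remaining variation in grey matter fraction. Adjustment alone would be unreliable with the present design, since voxel depth is completely confounded with diagnosis.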